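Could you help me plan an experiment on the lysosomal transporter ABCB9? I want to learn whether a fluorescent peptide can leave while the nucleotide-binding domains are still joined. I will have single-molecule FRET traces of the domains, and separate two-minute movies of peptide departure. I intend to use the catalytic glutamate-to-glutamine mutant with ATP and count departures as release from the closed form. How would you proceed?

First use long, bleaching-corrected FRET traces to compare closed dwell time and occupancy across your mutant, vanadate-treated wild type and untrapped wild type. Otherwise, peptide could be escaping during openings you never see. Your mutation does trap TmrAB, but surface-bound bovine MRP1 in room-temperature detergent reopens in about 30 seconds, mutated or not, so check ABCB9 itself. A closed structure won't settle this, and vanadate leaves some transporters mostly open. Assign departures to the closed form only in a sample that is mostly closed, clearly outlasts untrapped wild type and stays shut for your two minutes.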